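Dear student,

When does an experiment really begin? For bacteria tested against blood serum, it begins in the previous night's flask. The same probiotic strain can die if it comes from rich broth and multiply if it comes from minimal medium, so broth alone can make it seem safer than it is.

For mice learning fear by watching others, it begins in the home cage. Observers housed alone from the day before watching freeze less in their own later training than those kept with companions. Neither effect has a known mechanism, but both show preparation reaching into a standardised test.

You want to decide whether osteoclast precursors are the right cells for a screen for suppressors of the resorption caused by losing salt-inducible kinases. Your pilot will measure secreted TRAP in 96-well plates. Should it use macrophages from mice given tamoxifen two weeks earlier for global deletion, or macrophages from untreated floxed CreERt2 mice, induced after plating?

With the first choice, your comparison starts a fortnight before you equalise anything, and its early effects may endure. The mutant body is your flask or cage. It probably leaves precursors primed or enriched, so you could build a screen around cells that only echo events elsewhere.

Choose induction after plating. Global deletion of these kinases raises osteoclast formation in defined medium, but deletion in culture doesn't detectably do so. Carry-over could be the sole source, so the first pilot can't show intrinsic action. Compare 72 hours of 300 nM 4-hydroxytamoxifen with vehicle before RANKL, include Cre-negative cells, and confirm loss by immunoblot. If efficient deletion changes nothing, as I expect, use lineage-restricted Cre lines to find the responsible cells before screening.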